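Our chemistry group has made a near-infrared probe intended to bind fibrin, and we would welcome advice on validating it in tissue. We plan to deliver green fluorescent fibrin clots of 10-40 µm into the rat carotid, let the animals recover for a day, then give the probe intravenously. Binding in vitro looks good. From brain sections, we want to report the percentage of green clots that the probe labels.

Give the probe and collect within the first hours. Although such clots linger for days in mice, rats may have none detectable after one day, leaving even an excellent probe without a target. Support for this timing is limited, so first count your green clots immediately and after 1, 3, 6 and 24 hours. Co-inject a sparse, known dose of red polystyrene beads, which persist and identify successful injections. Then fit probe dosing and collection inside the period when clots remain abundant. If you find no clots, report the tissue searched and leave the percentage undefined.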